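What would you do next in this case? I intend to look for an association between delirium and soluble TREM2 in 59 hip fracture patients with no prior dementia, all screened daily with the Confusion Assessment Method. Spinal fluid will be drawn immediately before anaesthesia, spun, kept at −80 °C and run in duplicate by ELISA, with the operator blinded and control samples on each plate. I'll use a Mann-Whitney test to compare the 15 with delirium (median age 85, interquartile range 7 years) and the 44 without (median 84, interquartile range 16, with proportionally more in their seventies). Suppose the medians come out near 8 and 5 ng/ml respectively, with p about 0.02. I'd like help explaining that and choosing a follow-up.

Let's write down what separates the groups besides delirium, starting with age. Soluble TREM2 tends to rise with age, and the comparison group has more people in their seventies, so this bias would point in the observed direction. But the medians differ by one year, and the younger tail probably shifts the average by only a few. Allowing roughly 1–3% per year over three or four years gives us about 3–13%, against an observed 60%. We would need something like 12–17% per year to explain it all, so age is unlikely to be the main cause.

Next we ask whether having no dementia diagnosis makes the brains comparable. Silent Alzheimer-type pathology is common at 85, predisposes to delirium and can raise soluble TREM2. It could contribute appreciably, but it would help explain the association without making it false. It leaves us asking whether the marker reflects prior vulnerability or an acute response.

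Then there is timing. We sample before anaesthesia, so surgery and anaesthetic drugs cannot have caused the difference. However, some patients may already be delirious and others become so later, and the wait since fracture may vary. Nothing given shows an imbalance in waiting, and the records will let us check it.

We can read this as a credible association, of imprecise size with 15 cases, consistent with primed or activated microglia shedding more TREM2 in patients prone to delirium. It does not establish cause. First we would split cases by onset before or after sampling, regress log concentration on delirium, age and waiting time, and measure amyloid-β42 and phosphorylated tau in the stored fluid. Then we would run a larger prospective cohort, free of delirium at sampling, with informant-rated baseline cognition. If raised soluble TREM2 precedes delirium independently of those pathology markers, we have much better evidence that microglial state contributes to risk.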